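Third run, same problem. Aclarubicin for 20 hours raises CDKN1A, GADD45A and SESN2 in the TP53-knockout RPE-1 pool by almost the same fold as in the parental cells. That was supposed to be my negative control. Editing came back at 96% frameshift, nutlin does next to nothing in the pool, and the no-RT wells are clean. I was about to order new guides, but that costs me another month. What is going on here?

This is most likely real, p53-independent induction, so don't order new guides. With 96% frameshift and almost no nutlin response, your knockout is working, and a few residual wild-type cells would not respond to aclarubicin while ignoring nutlin.

My first guess is chromatin damage. Aclarubicin intercalates and evicts histones, which can switch on p53 targets without p53. This may not hold in every line, so check it in your RPE-1 cells. SESN2 and GADD45A also respond to ATF4 through the integrated stress response, which can raise CDKN1A too. Aclarubicin could also act through p38 or oxidative stress.

Check your raw Cq values today, though. Aclarubicin inhibits transcription, so a reference transcript that falls over 20 hours would make all three look induced in both lines. If the reference Cq rises at equal RNA input, renormalize to 18S or a spike-in. Compare absolute expression too, because equal folds can hide much lower levels in the knockout.

Then treat both lines for 4, 8 and 20 hours, with and without 200 nM ISRIB, including nutlin and etoposide as controls. Etoposide damages DNA without evicting histones, so use it in the knockout as your negative control. Add MDM2, though chromatin damage may raise even that, and CHAC1 or DDIT3 for ATF4. Blot for p53, p21 and ATF4, and check the chromatin pellet for histone loss or gain of the FACT subunit SSRP1, either of which would support chromatin damage. Suppression by ISRIB would implicate the integrated stress response. If both tests are negative, try a p38 inhibitor and a lower aclarubicin dose range, where any p53-dependent component may be easier to see.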